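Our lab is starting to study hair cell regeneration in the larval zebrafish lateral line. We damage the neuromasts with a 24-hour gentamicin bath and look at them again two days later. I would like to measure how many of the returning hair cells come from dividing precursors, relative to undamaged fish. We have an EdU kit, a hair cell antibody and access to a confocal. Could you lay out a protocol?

A hair cell ends up EdU-positive when its precursor replicates DNA while EdU is present, and the daughter then differentiates and survives until fixation. The response starts when hair cells begin dying, with proliferation peaking around 12 to 21 hours after acute injury. In your experiment, the larvae would still be in gentamicin then.

The key is therefore to supply EdU with the drug. If you wait until recovery, well-regenerated neuromasts may show no more labeled hair cells than controls, which add cells through ordinary growth.

1. At 4 days post fertilization, incubate larvae for 24 hours in 200 µM gentamicin plus 500 µM EdU. Incubate control siblings in EdU alone.
2. Rinse, and fix a sample of each group to count the hair cells remaining.
3. Hold the rest in plain medium for 48 hours so labeled precursors can differentiate.
4. Fix and stain for EdU, nuclei and a hair cell marker such as otoferlin.
5. Take stacks of the same neuromasts in every larva, count double-positive cells, and average per animal. Expect a few per neuromast even in controls.
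6. Calculate regrowth separately as the final hair cell count minus that group's washout mean.
7. Confirm that damage raises labeling. If hair cells return without that rise, question the EdU timing before concluding that they arose without division.

The evidence that late labeling fails is sparse and qualitative, and the explanation is inferred from known timing. Division may well continue after washout. You can check by labeling during exposure, afterward and across both, and you should do so whenever you change the drug, dose or duration.

If you later add mutants, report their starting hair cell numbers, since neuromasts tend to regain their original size. Also compare one-day and two-day chases with cleaved caspase-3 staining, because a widening deficit may mean that new cells are dying.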